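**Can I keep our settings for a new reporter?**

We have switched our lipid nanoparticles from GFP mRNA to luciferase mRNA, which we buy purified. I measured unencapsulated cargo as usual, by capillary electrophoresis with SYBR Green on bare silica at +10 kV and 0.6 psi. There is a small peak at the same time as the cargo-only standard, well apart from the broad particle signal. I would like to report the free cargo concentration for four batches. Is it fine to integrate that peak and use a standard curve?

**Best answer:** Yes, keep your settings. They cause trouble when the cargo is plasmid DNA, because free plasmid travels with the stained particles. That case calls for a neutral coating and reversed polarity.

Your new reporter is still mRNA, which resolves from the particles at normal polarity, as your trace shows. Run luciferase mRNA standards in a matching matrix, integrate the free peak in each batch, read its concentration from the curve, and correct for dilution. Normal polarity also gives you the better view of particle subpopulations when you compare the four batches.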